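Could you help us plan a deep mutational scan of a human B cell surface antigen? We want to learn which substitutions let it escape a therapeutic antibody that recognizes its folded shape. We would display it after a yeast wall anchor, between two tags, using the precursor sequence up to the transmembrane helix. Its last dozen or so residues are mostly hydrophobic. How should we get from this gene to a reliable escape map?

A map made straight from that gene could mistake a barely binding parent for widespread escape. With human CD19 fused after Aga2p, leaving in the native signal peptide and hydrophobic membrane-proximal residues greatly weakens both tags and virtually removes conformational binding. Your antigen has similar ends, so check for the same loss before buying the library.

Make four parents, containing both segments, each one alone, and neither. Cut outside the predicted fold, considering exon junctions and preserving structural cysteines and the antibody's epitope. Measure both tags and antibody binding in three independent inductions, and confirm that heating the cells reduces binding. Choose the parent with the best binding and display, retaining the full mature ectodomain if shortening brings no benefit.

Good tags may still come with weak binding, as they do for trimmed wild-type CD19. In that event, randomly mutagenize the best parent, sort for binding relative to display, and check hits for monomer by size exclusion. Order the scanning library only when the parent binds clearly enough for a loss to be measurable.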